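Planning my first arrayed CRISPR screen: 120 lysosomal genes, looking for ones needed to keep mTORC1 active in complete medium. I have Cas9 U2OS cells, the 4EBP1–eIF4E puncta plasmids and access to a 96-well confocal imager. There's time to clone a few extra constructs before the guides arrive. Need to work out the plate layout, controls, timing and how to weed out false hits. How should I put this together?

I'd run a fixed-endpoint screen for puncta gained in complete medium, since losing mTORC1 activity lets 4EBP1 bind eIF4E, then counterscreen the hits.

1. Clone an always-on reporter with every 4EBP1 serine and threonine changed to alanine, and a Y54A/L59A binding mutant, which should stay diffuse. The usual 4A (T37A/T46A/S65A/T70A) can still gain puncta when mTORC1 is inhibited, probably through other sites, so counterscreening with it risks discarding real hits. Make stable lines sorted for low, matched expression.

2. Pilot with 250 nM Torin1 for about 12 hours and RPTOR knockout, aiming for a Z′ near 0.5. The 4A response may not occur in every setup, so check that whichever always-on control you use scores equally high with and without Torin1.

3. Pool three guides per gene. Use the inner 60 wells of three plates, each holding 40 genes and 20 scattered controls: eight safe-locus, four Torin1, three RPTOR, three LAMTOR2 and two PLK1, whose killing reports delivery. Fill the edges with PBS and run three independent replicates with shuffled positions.

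4. Assuming synthetic guides, reverse transfect about 1,500 cells per well at 25 nM. Fix around 96 hours, adjusting from the pilot. Refresh medium the day before, because spent medium mimics hits and puncta clear slowly.

5. Score the puncta-positive fraction among at least 500 expression-matched cells per well, normalize within plates and flag toxic wells.

6. Retest with individual guides, discarding hits that also give binding-mutant puncta. Confirm editing, blot phospho-S6K and phospho-4EBP1 in reporter-free cells, and rescue with guide-resistant cDNA.

If the reporter window is poor, phospho-S6 immunofluorescence works with the same layout.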